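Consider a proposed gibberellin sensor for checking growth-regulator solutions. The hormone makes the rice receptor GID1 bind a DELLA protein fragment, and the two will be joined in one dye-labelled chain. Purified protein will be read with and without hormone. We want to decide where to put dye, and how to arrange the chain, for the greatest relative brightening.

Let one dye emit F without hormone and B with it, giving a response B/F. Adding hormone-independent fluorescence C gives (B + C)/(F + C), which is nearer one. Extra quenching likewise helps only if binding releases it.

In purified FRB and FKBP12 rapamycin sensors, a second dye in the linker does lower the response, and putting tryptophan-rich FRB first beats the reverse. Neither preference is established for gibberellin sensors. Start with one N-terminal ATTO520, an unlabelled linker and the tryptophan-richer domain first. Measure both orders together at equal concentration, with saturating hormone versus solvent, and select the larger B/F.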